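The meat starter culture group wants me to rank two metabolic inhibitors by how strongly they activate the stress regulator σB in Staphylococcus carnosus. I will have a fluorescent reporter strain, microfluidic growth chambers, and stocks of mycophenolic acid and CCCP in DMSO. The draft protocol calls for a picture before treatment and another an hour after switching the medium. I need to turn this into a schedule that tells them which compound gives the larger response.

I should record a full time course before choosing when to score either compound. In YtvA-deleted Bacillus subtilis in a mother machine, 60 µg/ml mycophenolic acid raises a σB reporter about tenfold more slowly than 40 µM CCCP. It reaches half-maximum in about three hours and stays high, while the CCCP signal is transient. If S. carnosus behaves similarly, a one-hour picture would shortchange mycophenolic acid and could reverse my ranking.

I will time delivery with dye and set zero at drug arrival. The pilot will include both drugs and matched DMSO, imaged every ten minutes for ten hours, or longer if a signal keeps climbing. An early pulse gets scored at its peak, and a slow rise where it flattens. I will track growth and an always-on reporter too, correcting for reduced dilution if growth slows.

My benchmate asks, "Will waiting definitely get you a plateau in this species?"

No. Those timings belong to Bacillus, and our cells might pulse or not respond at all. I will book the overnight pilot and let its curves set the schedule.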